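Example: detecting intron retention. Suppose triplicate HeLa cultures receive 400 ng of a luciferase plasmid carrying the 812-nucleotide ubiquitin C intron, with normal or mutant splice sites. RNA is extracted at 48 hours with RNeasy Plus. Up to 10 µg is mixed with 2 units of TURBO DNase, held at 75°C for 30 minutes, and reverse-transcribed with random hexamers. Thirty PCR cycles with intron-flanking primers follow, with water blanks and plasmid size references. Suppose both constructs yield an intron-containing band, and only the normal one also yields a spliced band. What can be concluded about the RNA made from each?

Let's suppose we report intron retention and turn out to be wrong, despite clean water blanks and bands of the right size. What else gives that product? The plasmid does, because its sequence between our primers is identical to that of unspliced cDNA. Water blanks only test the reagents, and the plasmid reference confirms a size that both templates share.

So we work back to DNA removal. Transfected cells still hold abundant plasmid at 48 hours. The RNeasy Plus eliminator column reduces DNA, but we can't expect it to remove every small plasmid molecule. Our 400 ng is roughly 10¹¹ copies, so even one part in a million reaching the PCR would leave tens of thousands or more, ample for 30 cycles.

That leaves the DNase to do the job, and here is the trouble. TURBO DNase digests at 37°C, whereas 75°C is a temperature used to inactivate it. As written, we have no digestion incubation, only a brief period of activity during mixing and warming. Substantial plasmid survival is therefore likely. Heating RNA for that long in a buffer containing divalent cations also promotes cleavage, which would further favour DNA as the source of the long product.

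The shorter band is different, because plasmid carryover cannot supply an intron-free template. Its appearance only with normal splice sites is what we expect from real splicing.

We can conclude that the normal construct makes some spliced RNA and that the mutant gives no detectable spliced product. We cannot conclude that either yields intron-retaining RNA, or even that the mutant is transcribed, since plasmid alone could explain both long bands. We should digest at 37°C for about 30 minutes, remove the enzyme with inactivation resin or a column, and run every sample with and without reverse transcriptase. Only a long band that depends on reverse transcriptase would demonstrate unspliced RNA.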